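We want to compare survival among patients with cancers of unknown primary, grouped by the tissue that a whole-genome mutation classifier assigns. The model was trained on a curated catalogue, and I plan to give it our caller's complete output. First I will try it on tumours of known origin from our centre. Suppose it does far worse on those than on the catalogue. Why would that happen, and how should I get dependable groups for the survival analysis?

Complete caller output includes calls that fail quality filters. These cost such classifiers substantial accuracy, which would put patients in the wrong survival groups.

One artefact can do most of the harm. For an attention network on one whole-genome pipeline, excluding false thymine-to-guanine calls in guanine repeats wins back about four-fifths of the loss, even with every other failed call retained. Why is unsettled: a repeated error might steer predictions one way, or it might just outnumber the other errors.

Use your tumours of known origin to see whether you have a dominant class. Pick the substitution and context most in excess over the catalogue. With the model unchanged, measure accuracy on complete output, on fully filtered output, and on complete output minus that class's failed calls. If the last comes close to the filtered score, exclude those calls permanently. If not, try other classes before relying on broad filtering.

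Should filtered accuracy also be poor, examine surviving artefacts, mutation burden and cohort differences. Once it is adequate, assign the survival groups from fully filtered calls.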